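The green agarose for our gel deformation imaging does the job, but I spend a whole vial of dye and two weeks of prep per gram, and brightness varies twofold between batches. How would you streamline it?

I'd make one large, well-labeled batch and dilute it with plain agarose to a fixed brightness. Deformation imaging rarely needs every chain labeled, so first try your current material at 5, 10 and 20% of the total agarose. If 10% works, one prep lasts ten times longer.

I don't know your chemistry, but if the two weeks go into activation, dialysis and drying, direct labeling with DTAF and a solvent cleanup should cut that to about four days:

1. Suspend 5 g of agarose powder in about 100 mL of 0.1 M carbonate at pH 10 to 11. Keep it unmelted for easy filtering. Avoid Tris and other amines, which consume dye.
2. Add 25 mg of DTAF freshly dissolved in a little dry DMSO, and stir overnight at room temperature in the dark. Treat this as a starting ratio and pilot it at one-tenth scale.
3. Rinse on a fritted funnel with saline, water and acetone. Aqueous washing alone can leave unbound dye even after weeks, so dissolve in DMSO (about 130 mL per gram), precipitate with acetone, and soak overnight in acetone (about 1.3 L per gram).
4. Rinse with water then acetone, dry under vacuum, mix thoroughly, and store dry and dark.
5. Cast a test gel of fixed thickness at pH 8, compare it with a fluorescein standard, and adjust the blend to your target brightness.

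DTAF may clear differently from other dyes, so before scaling up, bleach a 10 µm spot in the pilot gel. Recovery within ten minutes means mobile dye remains, however clean the washes look.

The twofold variation often comes from dye hydrolyzing in storage, inconsistent reaction pH or leftover free dye. Let vials warm before opening and check the pH after adding dye. Fluorescein also dims below about pH 7, so keep your imaging buffer consistent. Compare the new blend's stiffness with your current gel once, since labeling can soften agarose.

If you only need displacement fields, you could skip labeling altogether. Mix 0.2 to 0.5 µm green carboxylated beads into molten agarose at roughly 0.01% solids, sonicating the stock first. That takes minutes and gives better texture for tracking. Labeled agarose remains the better choice when you need continuous gel boundaries or local polymer density.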